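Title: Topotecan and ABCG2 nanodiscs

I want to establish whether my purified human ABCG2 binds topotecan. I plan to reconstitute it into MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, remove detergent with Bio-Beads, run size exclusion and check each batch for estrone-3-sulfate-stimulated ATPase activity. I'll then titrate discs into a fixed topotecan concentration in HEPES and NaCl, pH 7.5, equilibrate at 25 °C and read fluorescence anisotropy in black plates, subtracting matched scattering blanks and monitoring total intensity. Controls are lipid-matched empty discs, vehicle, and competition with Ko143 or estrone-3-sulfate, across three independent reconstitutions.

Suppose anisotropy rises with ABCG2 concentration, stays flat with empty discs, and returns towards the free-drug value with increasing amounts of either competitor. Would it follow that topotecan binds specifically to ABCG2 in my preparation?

Fluorescence anisotropy is simplest with a soluble protein and a stable dye, where binding is the only thing that slows rotation. A nanodisc adds a bilayer and a scaffold protein, either of which could hold a drug without any involvement of ABCG2. Topotecan is fairly water-soluble, however, and the flat response with lipid-matched empty discs argues directly against both explanations. Its fluorescence lifetime of a few nanoseconds also suits the method, being much longer than the tumbling time of free drug and much shorter than that of a disc.

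Optical artefacts deserve attention because discs scatter polarized light, and a shortened fluorescence lifetime can raise anisotropy without binding. Matched blanks address scattering, while total intensity would reveal substantial quenching or competitor fluorescence. Scattering would also have no evident reason to disappear on adding either of two chemically different ligands. A brightness change on binding could distort a fitted affinity, but the claim here is only that binding occurs.

Topotecan also differs from an inert probe because its lactone opens reversibly at pH 7.5, leaving much of it as carboxylate at equilibrium. The two forms may bind differently, so any affinity would describe the mixture. Both are small and tumble rapidly, though, so ring opening cannot create a protein-dependent, reversible rise. Likewise, weak affinity might have prevented a detectable signal, but the supposed result has already cleared that obstacle. ATP is unnecessary, since the nucleotide-free transporter can accept substrate in its inward-facing cavity.

Finally, hydrophobic Ko143 might disturb the bilayer rather than compete. Agreement with the more polar substrate estrone-3-sulfate, together with the vehicle control, makes that unlikely. Stimulated ATPase activity independently supports functional transporter, and a contaminant sharing both ligand sensitivities is improbable. Displacement does not prove an identical binding site, but specificity does not require that.

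The remaining risk of a misleading positive is low. Those results would support, with high confidence, specific binding of topotecan to ABCG2 in this preparation, and the experiment should proceed as planned.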